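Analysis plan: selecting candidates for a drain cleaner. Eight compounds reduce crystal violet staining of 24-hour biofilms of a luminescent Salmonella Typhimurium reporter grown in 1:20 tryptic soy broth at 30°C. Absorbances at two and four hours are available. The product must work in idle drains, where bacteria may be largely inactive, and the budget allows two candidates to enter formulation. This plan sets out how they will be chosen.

The natural first choice is to rank compounds on films treated with 0.02–0.2% sodium azide. That can be thirtyfold or more too little, so compounds needing active cells could win. Expect suppression to take roughly 6% (w/v) for two hours.

Because support for that dose is narrow, we will first test 0.5–10% against azide-free films, logging light at 15-minute intervals. The smallest dose and exposure maintaining background will be adopted. Hood weighing and rinsing before acid are mandatory, given azide's lethality.

Pretreated films will receive compound or vehicle, each with full-strength azide or none. The endpoint at two and four hours is percent remaining, calculated as 100 × compound absorbance / matched vehicle absorbance after blank subtraction. A run qualifies only if azide alone preserves biomass and a parallel plate stays dark with compound present.

Candidates will be ranked by lowest percent remaining under azide. Those working only after washout will be classed as metabolism-dependent, and those failing both conditions as unresolved. Finalists will also face starved films, since chemical arrest may differ from natural dormancy.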